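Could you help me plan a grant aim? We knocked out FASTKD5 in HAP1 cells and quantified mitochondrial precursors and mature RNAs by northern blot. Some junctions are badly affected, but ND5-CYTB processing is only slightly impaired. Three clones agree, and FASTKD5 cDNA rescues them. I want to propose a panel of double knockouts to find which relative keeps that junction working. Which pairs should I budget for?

The usual approach is to pair FASTKD5 with each relative and dismiss any whose deletion adds nothing, but that assumes your parent expresses them all. HAP1 can lack FASTKD2. In that case, your clones already lack two members, and deleting FASTKD2 would remove nothing. Your replicates and rescue share that background and cannot expose it. Findings vary between laboratories, so let your own stock decide the panel.

1. Before ordering guides, measure FASTK and FASTKD1 through FASTKD5 in the parent by RT-PCR and immunoblot. Include expressing controls, such as 143B for FASTKD2. Blot whole cells and enriched mitochondria, with a mitochondrial loading control. This step matters most to your budget.

2. Budget HAP1 doubles only for expressed relatives. Report any absent member, and confine your compensation claims to the others.

3. If FASTKD2 is absent, introduce it or empty vector into both parent and knockout. Compare the knockout effect under each condition. A smaller effect with FASTKD2 restored supports compensation. Alternatively, repeat the knockout in a line expressing both. Whether the absence changes this phenotype is unknown.

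4. Reblot the family in your existing clones and each new double, looking for increases and decreases. Include MRPP1 and ELAC2. FASTKD5 loss can lower both, as well as FASTKD3, so some defects may be indirect. Confirm that rescue returns them to parental levels.

5. Compare singles with doubles for each transcript, scoring precursor and mature RNA separately. If FASTKD4 is expressed, start there, because it cooperates with FASTKD5 at ND5-CYTB. Relatives may oppose each other at other transcripts.

6. Reserve money for mitochondrial translation assays. ND5 synthesis can stay normal with very little mature mRNA, so a northern blot alone cannot establish functional loss.

If all six members are present and the others are unchanged after editing, propose the standard five pairs.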